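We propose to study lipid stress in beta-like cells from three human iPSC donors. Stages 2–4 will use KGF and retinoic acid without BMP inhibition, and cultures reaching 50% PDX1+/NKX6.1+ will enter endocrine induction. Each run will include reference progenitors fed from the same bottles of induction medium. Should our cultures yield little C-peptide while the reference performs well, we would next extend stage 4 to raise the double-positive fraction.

Review: Spoiled induction reagents would be most people's first thought, but a successful reference excludes them. My concern is that the fallback optimises a stand-in for the outcome. Stand-ins give false comfort when they require less than the real task. After certain drugs, Leishmania cells retain intact membranes and fluorescence, although their cultures seldom grow back.

Double-positivity may likewise overstate the capacity to become endocrine, so a longer stage 4 could improve the score and still leave nothing to study.

The applicants should look within that population. When BMP is uninhibited, it can express CDX2 and other intestinal genes, a pattern that accompanies very poor yield. I recommend measuring the CDX2+ proportion of PDX1+/NKX6.1+ cells and, where high, trying Noggin (50 ng/mL, stages 2–4). Each donor needs checking, as early Noggin can reduce progenitor formation. Suppressed CDX2 must not become the new target, since stage 2 LDN193189 delivers that without better differentiation. Adoption should depend on C-peptide+/NKX6.1+ yield in a matched induction.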